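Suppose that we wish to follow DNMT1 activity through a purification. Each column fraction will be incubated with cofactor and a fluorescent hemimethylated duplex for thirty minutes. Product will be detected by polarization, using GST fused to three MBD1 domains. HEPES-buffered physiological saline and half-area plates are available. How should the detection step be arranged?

Notice that a multivalent detector must choose between two similarly charged molecules. Multiplying its contacts probably multiplies indiscriminate electrostatic attraction too, which can overwhelm recognition. If the fusion binds substrate as readily as product, conversion changes nothing, and active fractions will be thrown away.

Tandem MBD1 can be essentially blind to methylation at 150 mM NaCl, yet selective at 400 mM. Because salt inhibits DNMT1, use two buffers. Run the reaction without NaCl, desalting fractions as necessary, and then add an equal volume of 3 µM reader in 800 mM NaCl. The final 1.5 µM reader and 400 mM salt should allow discrimination while releasing probe from the enzyme. Since experience differs between laboratories, first read known substrate and product mixtures after 10–15 minutes, and retitrate salt and reader if they fail to give a clear linear response.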